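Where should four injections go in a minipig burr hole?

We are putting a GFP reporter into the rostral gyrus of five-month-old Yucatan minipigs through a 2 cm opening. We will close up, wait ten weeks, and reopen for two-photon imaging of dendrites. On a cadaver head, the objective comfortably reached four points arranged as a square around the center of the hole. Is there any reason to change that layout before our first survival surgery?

Best answer: Yes. Move all four into the medial half of the hole, toward the midline, and space them from front to back.

A cadaver cannot show you growth. A young pig's skull thickens and remodels while its brain changes little in size and tilts relative to the bone. By ten weeks, expect the lateral pair of your square to lie under bone, while medial cortex stays visible. Even the center is uncertain.

Recheck objective clearance and avoid the sagittal sinus and its veins. Inject through a transparent silicone disk tucked under the dura and glued to it, which protects the cortex from adhesions. Photograph the sites against the vessels, line the hole with a separate polypropylene ring, and close the skin.

At reopening, image medially first. If a site is missing, follow its vessels to the rim, extend the hole laterally, resecure the disk, and check fluorescence before blaming the reporter.

This advice rests on limited qualitative observation, with no established safe margin, so record each site's distance from the rim at both surgeries.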